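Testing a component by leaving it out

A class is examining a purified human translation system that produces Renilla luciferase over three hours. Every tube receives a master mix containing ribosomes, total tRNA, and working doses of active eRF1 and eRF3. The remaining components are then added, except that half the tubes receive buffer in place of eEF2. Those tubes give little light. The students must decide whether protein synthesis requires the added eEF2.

Both release factors are in every tube, so stop codons are recognized normally. When they are absent for hours, ribosomes may read through and make active, lengthened luciferase, and dependence is better judged from RNase-resistant upshifts on a blot. That effect varies among laboratories and should be checked whenever those factors are omitted.

Here, light is a suitable measure of synthesis. Subtract a no-message blank, average independent reactions, and divide the omission signal by the complete signal. A ratio near zero shows that eEF2 is required.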